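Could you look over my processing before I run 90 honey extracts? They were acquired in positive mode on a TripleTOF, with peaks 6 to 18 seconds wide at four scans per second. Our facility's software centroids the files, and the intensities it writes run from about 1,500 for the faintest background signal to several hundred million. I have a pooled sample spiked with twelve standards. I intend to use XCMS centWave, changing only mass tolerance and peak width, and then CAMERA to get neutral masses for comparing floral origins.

Your plan is sound. The thing I check with TripleTOF files is the intensity scale. By default, centWave uses `prefilter = c(3, 100)`, which drops any trace without three scans reaching 100. When centroiding yields small numbers, that can erase weak adducts and fragments, leaving CAMERA with lone protonated ions from which it cannot infer masses. However, the threshold is absolute, and even your background is fifteen times higher. Your peaks also span dozens of scans, so there is no reason to disable it.

1. Pick peaks with `CentWaveParam(ppm = 15, peakwidth = c(5, 20))`, which covers your chromatography.
2. Group by retention time with `groupFWHM`, refine with `groupCorr`, and annotate isotopes and adducts as usual.
3. Confirm the neutral masses of your twelve standards. If one fails, see whether its companion is absent, sits in another group, or is missing from the adduct rules. Lower the correlation cutoff if true pairs have been separated.
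4. Process the full batch, keeping unannotated features as tentative [M+H]+ candidates for the comparison of floral origins.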